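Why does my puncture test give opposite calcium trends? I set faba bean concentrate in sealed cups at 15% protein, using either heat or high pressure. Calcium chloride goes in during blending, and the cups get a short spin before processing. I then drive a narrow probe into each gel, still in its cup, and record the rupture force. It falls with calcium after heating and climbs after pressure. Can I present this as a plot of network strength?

That label could blame the protein for a loss of force caused by holes. Calcium can weakly gel the blend, trapping air that a short spin won't clear. Heat coarsens those bubbles and pressure shrinks them. A puncture probe, like a compression plate, breaks a gel more easily near a void, and testing in the cup hides the interior. Work through these checks first.

1. Run an oscillatory test on each unset blend. If tan δ, the loss modulus G″ divided by the storage modulus G′, is below one, air may stay trapped.
2. Measure G′ on the finished gels at 1 rad/s. Use a roughened plate and a strain that a sweep shows to be linear. Voids usually matter less here than at rupture.
3. Compress equal cores twice. Record hardness, and divide the second force area by the first to get cohesiveness.
4. Unmould, halve and photograph gels from every treatment. Electron microscopy sees too small a patch for this job.
5. Compare the three kinds of evidence, since this decides your label. Lower force and cohesiveness with steady G′ and bigger voids point to defects. Lower force and lower G′ without visible voids make a weaker network plausible. A rise in both supports reinforcement.
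6. If voids differ, degas a fresh blend first, remix gently after any centrifuging, and ease in the calcium. Look for both fewer voids and recovered force. This control is sensible but unproven, and coarse aggregates may contribute too.

Also measure pH, because calcium chloride lowers it, and use a pH-matched control to isolate calcium's effect. Weigh any liquid released during setting as well. Losing a mass fraction s raises protein content from c to at most c/(1 − s), which could add firmness to your pressure gels. For now, label the axis as rupture force.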